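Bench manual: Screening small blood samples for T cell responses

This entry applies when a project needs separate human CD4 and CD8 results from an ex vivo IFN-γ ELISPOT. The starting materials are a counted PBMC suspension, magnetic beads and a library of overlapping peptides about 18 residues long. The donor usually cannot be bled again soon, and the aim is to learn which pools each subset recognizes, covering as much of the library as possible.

1. Bring all N PBMCs to 6 million/ml in PBS containing 2% serum. Keep them together, because dividing them for opposite depletions wastes half of each subset.
2. Mix in washed anti-CD8 Dynabeads, five to ten per expected target, and rock at 4°C for 20 minutes. Never substitute anti-CD4 beads, as bound CD4 cells may yield only a third of their spots.
3. Separate magnetically, clear the supernatant again, and spin it down for the CD4 wells.
4. Rinse the bead fraction twice for the CD8 wells. Neither detachment nor added presenting cells are needed to roughly match CD4-depleted PBMCs.
5. Take up each fraction in N/(5 million) ml of medium and dispense 100 µl, so each well's count represents 500,000 starting PBMCs.
6. Stimulate for 24 hours with 3.3 µg/ml per peptide for CD8 and 0.33 µg/ml for CD4. A shared low dose can erase CD8 responses, and a shared high dose may lower CD4 counts threefold.

Support comes from one laboratory, so first confirm depletion above 95%, titrate both fractions, and benchmark against CD4-depleted cells in known responders.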